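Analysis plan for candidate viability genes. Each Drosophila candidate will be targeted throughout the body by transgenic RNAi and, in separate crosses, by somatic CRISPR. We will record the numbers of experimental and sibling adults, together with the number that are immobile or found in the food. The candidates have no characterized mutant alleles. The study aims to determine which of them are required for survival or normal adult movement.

We will classify a gene as required only on evidence from germline nulls or convincing rescue. Concordant RNAi and somatic CRISPR results will be labeled unconfirmed, because unrelated artifacts can converge on general sickness. How often this happens is unknown.

Knockdown will be compared at 25°C, 29°C, and 29°C with Dicer-2, alongside hairpins against dispensable genes. Effects confined to the strongest condition or recurring across targets will be distrusted.

The deciding test will use trans-heterozygotes of two sequenced null alleles at the matching temperature. Vials will be inverted before eclosion, and counts compared with Mendelian expectations and control crosses.

Where nulls are normal, each reagent will be retested in both backgrounds. With a experimental and b sibling adults in the null background, and c and d in wild type, the odds ratio is OR = ad/bc. Its 95% interval is exp[ln OR ± 1.96√(1/a + 1/b + 1/c + 1/d)], with exact methods for small counts. An interval above one indicates protection, consistent with compensation. Persistent loss of experimental flies among nulls indicates an artifact.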